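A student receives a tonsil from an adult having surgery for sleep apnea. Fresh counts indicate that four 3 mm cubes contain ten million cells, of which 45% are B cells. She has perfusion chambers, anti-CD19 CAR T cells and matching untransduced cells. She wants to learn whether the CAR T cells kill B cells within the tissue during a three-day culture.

Lymphocytes readily leave perfused tissue, probably because they are loosely anchored, so a missing B cell has not necessarily been killed.

**1. How should she mount the cubes?**

She should encase them in 300 µL of 0.5% agarose at 40 °C, because conventional collagen sponges give worse retention and viability. She then perfuses the set gel in 10 mL of medium, cycling 3 mL at 1 mL/min with five-second pauses.

**2. How should she deliver the T cells?**

At 24 hours, she adds 10 million × 0.45 = 4.5 million CFSE-labeled cells to the medium for a 1:1 ratio. The agarose stays. Whatever its pore size implies, a few CAR T cells get into the tissue and can measurably reduce B cells within 48 hours.

**3. What would demonstrate success?**

Annexin V/DAPI flow cytometry should show fewer live B cells than in tissue given untransduced cells, and sections should confirm entry. Since supporting evidence is slim, she should also check viability against fresh tonsil and retention as tissue cells divided by tissue plus medium cells.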